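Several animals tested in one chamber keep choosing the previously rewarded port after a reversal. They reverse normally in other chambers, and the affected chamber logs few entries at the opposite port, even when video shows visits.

The opposite port's sensor is probably missing entries, so correct choices go unrewarded and the animals return to the old port.

Pause testing there and watch the live input while poking with something snout-sized, at the depth seen on video. If detection is patchy, clean and align the beam, shield it from stray light and reseat the connector. Then swap sensors between ports. If the fault follows the sensor, replace it, and otherwise check the cable and input channel. If the input responds but nothing is logged, check channel mapping and minimum poke duration.

Confirm that 20 of 20 test pokes register and that reward actually arrives. Flag sessions since the entries dropped, exclude them from perseveration analyses, and give those animals some rewarded trials at the repaired port before resuming.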